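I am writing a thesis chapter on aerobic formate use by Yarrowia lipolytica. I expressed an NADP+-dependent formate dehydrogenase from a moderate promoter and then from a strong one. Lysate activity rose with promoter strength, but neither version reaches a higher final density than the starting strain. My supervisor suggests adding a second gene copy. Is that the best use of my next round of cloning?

More enzyme may simply bring more damage. On a substrate that already impedes respiration, additional NADPH can generate enough oxidative stress to offset its value, and a lysate assay cannot see this. The idea has narrow support and laboratories differ, so test your strains before cloning.

Split at least three independent clones of each strain, including the parent, between flasks containing 10 mg/L of the radical scavenger butylated hydroxytoluene and solvent-matched flasks. Carry them through several passages with no-carbon controls.

For each promoter, divide its fold advantage in biomass over the parent with scavenger by its fold advantage without. Put a confidence interval on the logarithm. A hidden benefit requires a quotient above one plus an actual lead over the scavenger-treated parent. A similar boost for every strain does not count.

Also stain for 30 minutes with 20 µM dichlorofluorescin diacetate, normalizing to density, to see whether the construct raises oxidants and treatment lowers them. If a specific rescue appears and a second form of protection reproduces it, spend your cloning round on glutathione reductase or cytosolic superoxide dismutase.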